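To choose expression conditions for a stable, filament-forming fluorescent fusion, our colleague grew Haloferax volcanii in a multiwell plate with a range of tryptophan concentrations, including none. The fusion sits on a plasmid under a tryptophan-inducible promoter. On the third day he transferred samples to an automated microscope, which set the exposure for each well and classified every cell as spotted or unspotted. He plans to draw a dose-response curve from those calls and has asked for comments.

That curve could be flat despite a large difference in protein. The promoter leaks in stationary cells, and a little self-assembling protein probably suffices for a visible spot. Uninduced wells can therefore score as high as induced ones, although their cells contain several small spots about ten times dimmer than the single focus typical of continuous induction. Automatic exposure hides this further.

The brightest wells are also a doubtful standard. Leaky spots clear within about 12 hours of regrowth, whereas even mild continuous induction can produce lasting foci that are probably inclusion bodies. I would repeat the plate this way.

1. Prepare the inoculum without tryptophan. Confirm that trpA is on the plasmid or chromosome, because supplementing an auxotroph already induces the fusion.
2. Dilute into fresh medium, leaving some wells uninduced and dosing others immediately with up to 0.25 mM. Include plasmid-free wells. Take the low baseline after 12 to 18 hours.
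3. Lock the acquisition settings across the plate, covering at least a tenfold intensity range without saturation. If uninduced wells look empty, add a labelled, rescaled view. Start its maximum near a tenth of the induced maximum above background, then refine it from the measurements.
4. Export spot number, size and intensity beside the spotted fraction, with any rings in their own class. Subtract background from each cell's mean pixel value and plot the result on a log axis next to the plasmid-free cells.
5. Image at 0, 6, 12 and 18 hours after dilution. Wherever single bright foci remain, lower the dose or shorten induction.

The ratio and timing rest on limited evidence from one fusion, with plasmid backbone as a possible confounder, and aggregation has not been confirmed biochemically. Let this plate establish the values for your construct. Soluble or scarce proteins may form few foci or none.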